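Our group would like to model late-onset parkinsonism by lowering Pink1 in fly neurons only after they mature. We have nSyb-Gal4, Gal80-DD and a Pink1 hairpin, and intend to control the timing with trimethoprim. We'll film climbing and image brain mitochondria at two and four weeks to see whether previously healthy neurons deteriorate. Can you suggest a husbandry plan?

The usual plan is trimethoprim food at 25°C, but that represses nSyb-Gal4 incompletely, and with Vps13D RNAi the flies are damaged before they emerge. Since you need healthy starting neurons, raise your Pink1 and control RNAi crosses on 1 mM trimethoprim at 18°C, moving them to plain food at 25°C only after eclosion. Film climbing on day 1, and image mitochondria before the move to catch leak too subtle to affect movement. Treat differences at that baseline as developmental, and base your late-onset model on those that develop later.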